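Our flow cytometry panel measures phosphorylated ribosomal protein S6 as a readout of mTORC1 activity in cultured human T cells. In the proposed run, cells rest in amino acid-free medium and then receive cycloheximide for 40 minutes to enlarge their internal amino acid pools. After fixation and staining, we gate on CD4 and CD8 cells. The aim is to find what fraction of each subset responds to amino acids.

Stimulate the cells with amino acids themselves and keep translation running. Cycloheximide can drain NPRL2, which helps GATOR1 hold mTORC1 off during starvation, so a cell might enter the positive gate because it has lost an inhibitor. The half-life is about a quarter of an hour for tagged, overexpressed protein. That figure rests on one cell line, and a causal link to activation is unproven.

1. Begin with 50 minutes of amino acid starvation to quiet the pathway, using only dialyzed serum.
2. Bring amino acids, including glutamine, back to their usual levels with a warm, neutral mixture. Match serum and glucose across tubes so that only one input varies.
3. Fix alongside mock-treated starved cells, which set the gate. Try 10 minutes first and check the timing, since S6 lies downstream of S6K.
4. If a translation block is essential, take drug and vehicle aliquots of each subset at 0, 5, 10, 15 and 30 minutes. Measure phospho-S6 and amino acids, and blot NPRL2 with a validated antibody. NPRL3 stays stable and would falsely reassure you.
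5. Seek an interval when signal and amino acids are up but NPRL2 is intact. If none exists, describe positive cells only as responding to translation inhibition.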